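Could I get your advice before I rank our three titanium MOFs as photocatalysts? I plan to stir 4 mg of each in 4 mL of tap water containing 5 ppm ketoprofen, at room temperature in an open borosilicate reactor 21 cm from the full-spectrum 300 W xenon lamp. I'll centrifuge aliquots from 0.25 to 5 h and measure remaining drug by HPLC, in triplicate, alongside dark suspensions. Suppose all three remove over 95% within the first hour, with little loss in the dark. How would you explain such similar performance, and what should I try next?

HPLC measures the loss of intact ketoprofen, whatever causes it. The dark suspensions show that adsorption and dark reactions contribute little, but they cannot separate photocatalysis from the action of light on the drug itself. The useful question is what an illuminated reactor would do with no MOF in it.

Ketoprofen contains a benzophenone chromophore whose absorption extends into the UVA. In near-neutral tap water it exists as the carboxylate, which photodecarboxylates very efficiently. An unfiltered xenon lamp supplies plenty of UV, and borosilicate transmits most of it above roughly 310 nm, while the open top filters nothing. At 21 cm from a 300 W lamp, a half-life of minutes is a reasonable rough estimate. Removing 95% in an hour requires only a half-life of about 14 minutes, so direct photolysis could account for the entire result. At 1 mg/mL, the powders might even slow the loss by absorbing and scattering UV.

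Three active catalysts could also look alike because the reaction is nearly complete by the first few samples. That would obscure a ranking, but earlier sampling alone would not establish catalysis, since photolysis would still be running in every reactor.

The likeliest explanation is therefore that the lamp destroys ketoprofen directly, and these data cannot rank the MOFs. The next run should be ketoprofen in the same tap water and geometry without solid, sampled at about 0, 1, 2, 5, 10, 15 and 30 minutes. It will probably match or outpace the suspensions. The comparison should then be repeated with a 400 to 420 nm long-pass filter, after dark equilibration, ranking initial rates against a filtered, catalyst-free blank. If the MOFs need UV, a more photostable substrate is preferable. Following the photoproducts or total organic carbon could also reveal real differences, because decarboxylation leaves the aromatic skeleton intact.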